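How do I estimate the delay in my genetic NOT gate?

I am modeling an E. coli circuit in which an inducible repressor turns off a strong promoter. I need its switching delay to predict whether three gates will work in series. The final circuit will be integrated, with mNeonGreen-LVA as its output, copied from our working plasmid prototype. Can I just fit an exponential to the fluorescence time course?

Best answer: You may have no curve to fit. LVA, and even the gentler AAV, can degrade a single-copy reporter to invisibility however well the prototype worked. Use the ASV tag first. mNeonGreen is exceptionally easy to destabilize, and ASV brings its half-life to approximately an hour.

People's results are inconsistent, so measure yours. Halt translation in tagged and untagged integrants, correct for background and cell density, and find when their ratio halves. Put ln(2)/half-life, plus growth dilution, into your model as the reporter loss rate, so that clearance isn't counted as gate delay.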